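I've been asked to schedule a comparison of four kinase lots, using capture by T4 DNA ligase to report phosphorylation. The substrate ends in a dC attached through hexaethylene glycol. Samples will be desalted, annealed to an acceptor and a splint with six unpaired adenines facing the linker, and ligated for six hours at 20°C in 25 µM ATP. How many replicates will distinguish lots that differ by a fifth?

ATP carried over from the kinase step would be the obvious concern, but desalting removes it.

What bothers me is that the readout needs a tethered end to cross a distance set by another strand. If that strand stacks into a rod longer than the tether, the ends probably seldom meet.

Here six stacked adenines span about 29 Å, and the linker typically covers 19 Å. Even fully phosphorylated substrate will give only a percent or so of product. I'd be comparing barely visible bands, and might call all four lots poor, or indistinguishable.

So the splint comes before the replicate count. Unpaired bases must fit the tether's reach or loop out. Six thymidines give roughly forty times the product of six adenines, and two thymidines, which match the span, do best at about 90%. I'll order the two-thymidine splint, and run a time course on fully phosphorylated substrate at 3.3 µM, with 4 µM ligase and 1.25 equivalents each of splint and acceptor. Then I'll ligate one kinase sample in triplicate and set the replicate number from its scatter.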